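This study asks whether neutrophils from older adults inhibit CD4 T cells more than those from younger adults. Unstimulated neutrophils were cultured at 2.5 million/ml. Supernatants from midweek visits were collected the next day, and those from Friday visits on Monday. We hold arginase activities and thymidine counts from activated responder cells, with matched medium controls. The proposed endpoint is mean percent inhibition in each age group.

We will compare ages separately within 24-hour and 72-hour harvests, using treated counts divided by matched activated control counts. Pooling could average opposite effects, because a small stimulatory factor emerges within minutes, whereas arginase-mediated suppression prevails after roughly 48 to 72 hours of conditioning. An excess of Friday visits in one group could thus mimic an age effect.

Ratios above one are expected for next-day samples and will be retained even when arginase activity is high. Since this timing is not widely replicated, we will verify it using serial harvests from individual donors.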